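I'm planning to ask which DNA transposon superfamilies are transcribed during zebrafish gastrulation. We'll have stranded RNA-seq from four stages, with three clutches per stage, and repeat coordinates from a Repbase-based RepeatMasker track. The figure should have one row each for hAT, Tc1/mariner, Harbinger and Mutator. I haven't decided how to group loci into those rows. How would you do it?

Grouping is where you could adopt someone else's classification without noticing. A program that annotates by resemblance establishes which reference a sequence matches, then copies whatever that reference is called. One wrong name sends every matching locus into the wrong category, and replication reproduces the error faithfully.

Your track takes its superfamily names from library consensus sequences. Repbase's zebrafish Mutator entries have lacked support: even those listed as autonomous have broken reading frames that do not align with Mutator transposases. Yet thousands of loci can carry that name. Pool their reads, and you could describe a developmental wave of Mutator transcription that comes from unidentified repeats.

Quantify by family first, and admit a family to a row only after checking it against that superfamily's catalytic domain. Start with Mutator, since its problem tells us nothing about the error rate in your other rows. Retrieve each consensus from the release used for your track, translate all six frames, and compare with trusted transposases, including diverse Mutator clades, hAT and P. Keep the tested entries out of the references. Then add candidates to a curated DDE alignment with MUSCLE, and inspect the three catalytic residues and the conserved blocks around them.

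A family without a transposase can join a row if shared termini and target site duplications tie it to a validated family. Plot the rest separately as unconfirmed, and if no Mutator family passes, mark that row "none confirmed".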